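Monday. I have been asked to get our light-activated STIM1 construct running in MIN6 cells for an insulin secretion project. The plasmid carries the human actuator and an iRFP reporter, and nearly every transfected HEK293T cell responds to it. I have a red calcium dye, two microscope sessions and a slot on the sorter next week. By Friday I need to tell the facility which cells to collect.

Ordinarily I would collect the brightest tenth, but that assumes extra actuator can do no harm. This construct depends on endogenous Orai, and in a β-cell line higher expression can mean a smaller calcium rise. I could be discarding my best cells, and success in HEK293T would never warn me.

So I will image before choosing a gate. I need unsorted dishes with the current plasmid, and others with actuator and human Orai1 on one transcript. For every positive cell, however faint or unresponsive, I will record F0 before blue light and calculate (F − F0)/F0 at about 100 seconds. Then I will plot that against iRFP and test the correlation two-sided. I will plot the baseline too, since a high F0 shrinks the normalized response.

If the slope is negative, I will use the Orai1 version, provided it rescues the bright cells. A flat plot with good responses would be enough. Otherwise I will collect dim cells. The evidence for this decline comes from a single line, so MIN6 has to answer for itself.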